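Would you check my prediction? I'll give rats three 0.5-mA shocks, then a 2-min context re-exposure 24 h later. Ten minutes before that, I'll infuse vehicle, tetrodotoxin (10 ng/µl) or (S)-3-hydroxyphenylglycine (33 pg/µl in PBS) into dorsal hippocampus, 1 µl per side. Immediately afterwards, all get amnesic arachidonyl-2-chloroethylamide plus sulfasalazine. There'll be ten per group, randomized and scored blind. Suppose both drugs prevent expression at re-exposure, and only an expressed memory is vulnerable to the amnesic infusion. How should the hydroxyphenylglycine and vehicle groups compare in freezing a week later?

A brief return to the context normally retrieves the fear memory and can make it labile, so that it has to be restabilized. Your amnesic mixture interferes with that restabilization. Tetrodotoxin blocks expression by silencing action potentials, while (S)-3-hydroxyphenylglycine is a group I metabotropic glutamate receptor agonist. On your assumptions, though, what matters is simply whether the memory was expressed before the mixture arrived.

The vehicle rats will express it, so they should freeze at re-exposure, become vulnerable and lose much of the memory. The hydroxyphenylglycine rats won't express it, so the mixture should have no labile memory to act on.

I do wonder whether hydroxyphenylglycine could damage the memory itself, since strong group I activation can produce lasting synaptic depression. But that generally takes agonist concentrations of tens of micromolar or more. With a molecular weight of about 167, your 33 pg/µl is only about 0.2 µM in the syringe, and a single microlitre will be diluted further in tissue. That is roughly a hundredfold or more below the range I'd worry about. It is also given a day after training, when initial consolidation is largely complete, and the drug will be long gone by the test. Taking the acute block of expression as given, I see no good reason to expect lasting loss from that exposure.

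So a week later, **the hydroxyphenylglycine group should freeze substantially more than the vehicle group**, and about as much as the tetrodotoxin group. The ordering reverses between sessions: vehicle rats freeze most at re-exposure and least at the final test, because blocking expression protected the memory in the other two groups.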